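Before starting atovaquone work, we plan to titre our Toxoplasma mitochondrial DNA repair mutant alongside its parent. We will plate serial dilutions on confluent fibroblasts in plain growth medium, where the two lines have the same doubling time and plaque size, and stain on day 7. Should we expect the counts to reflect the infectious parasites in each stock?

You are putting a defective strain on a normal strain's calendar, which can make a latecomer look incapable. It happens in mutant mice whose uteri become receptive late, so that an implantation signal given on the customary day seems useless.

For that to distort a plaque count, something must hold growth back. In continuous atovaquone, mutants like yours can survive but expand so slowly that they need about twelve days to show. Your titration contains no inhibitor, and in that medium the mutant keeps pace with its parent. There is no lag to hide its plaques.

So yes, expect a fair titre for both. Leave the plates undisturbed, fix on day 7 and stain with crystal violet. Choose dilutions with well-separated plaques, and divide each count by the volume of original stock plated.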